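A microbiologist would naturally assume that a few nights in a new medium merely let bacteria settle in. But when *Streptococcus agalactiae* moves into chemically defined medium, mutants in a regulator of fatty acid synthesis can spread, possibly because the broth lacks fats. Later growth measurements may then flatter the original strain.

Any period of growth is also a contest, and the cells that struggle most become scarcer in the final sample.

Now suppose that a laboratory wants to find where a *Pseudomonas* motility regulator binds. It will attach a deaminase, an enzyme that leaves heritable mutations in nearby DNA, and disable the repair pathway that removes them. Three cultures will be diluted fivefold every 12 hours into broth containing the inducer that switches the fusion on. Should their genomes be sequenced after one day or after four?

The extra days resemble those nights of settling in. Mutated promoters can slow growth, leaving heavily marked cells at a disadvantage, like the original streptococci. As lightly marked cells replace them, real binding sites could vanish from the map. There is one difference: the streptococci can be spared their adaptation, whereas these cells need some replication to make the marks permanent. Too short a wait also costs signal.

One day is the better choice. Editing can crest at around 24 hours and then decline across promoters, even with gentle dilution and constant induction. Competition is the probable explanation, though unproven, and the timing rests on slender evidence. The laboratory should therefore freeze pellets at 12, 24, 36 and 48 hours, check several strong and weak known targets by Sanger sequencing, and sequence whole genomes from the time when editing is highest.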